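Totals run low whenever an assay responds to only some forms of what it counts. A genome search for paired protein-binding sites, built from two copies of a single protein's favourite sequence, can overlook closely packed pairs, because crowding changes the bases that one partner favours.

Likewise, a dye that measures ordinary DNA well underestimates the DNA of phage T4, probably because sugars attached to its bases interfere. The stock seems more dilute than it is. Neither method announces that it has met an unfamiliar form.

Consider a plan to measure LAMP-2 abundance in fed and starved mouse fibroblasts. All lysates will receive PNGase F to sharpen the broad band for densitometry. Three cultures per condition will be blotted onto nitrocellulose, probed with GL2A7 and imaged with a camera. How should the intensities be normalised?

Every sample is being converted to a new form before counting, so any blindness to that form affects every number. GL2A7 corresponds to the search pattern or dye, and digested LAMP-2 to the variant. Abundance could read near zero in both conditions, which no normalisation would repair.

PNGase F can abolish the GL2A7 signal, leaving no sharpened core band. Findings differ among laboratories, so first compare digested and mock-digested portions of one lysate. If only the mock gives a signal, either quantify the whole broad band in undigested samples or adopt an antibody shown to detect deglycosylated LAMP-2. Then normalise to total protein in each lane.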